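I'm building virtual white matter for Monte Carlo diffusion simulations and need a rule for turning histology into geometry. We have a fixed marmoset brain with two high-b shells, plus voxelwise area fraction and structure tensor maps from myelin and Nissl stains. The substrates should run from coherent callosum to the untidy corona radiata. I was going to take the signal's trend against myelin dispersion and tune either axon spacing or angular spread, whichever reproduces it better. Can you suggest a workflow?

Calibrate against an adjusted trend, or you may build every substrate with wider gaps where it needs wider angles. Untidy regions tend to be poorer in myelin. Both geometric changes lower anisotropy, but only spacing moves the spherical mean, so a little density leaking into your trend can make spacing win decisively.

1. Reduce each shell to its l=0 and l=2 invariants.
2. Fit one regression containing an intercept and all four centred histology maps. This is the essential change.
3. Multiply the myelin dispersion coefficients by that metric's 0.1th to 99.9th percentile range to obtain Δy, and bootstrap its covariance C.
4. Simulate each candidate change across plausible tissues to get its derivative mean μ and covariance Σ at your baseline signal.
5. Rank candidates using Δy ~ N(aμ, a²Σ + C), integrated over sizes a of either sign.

Repeat steps 3 to 5 for myelin density, and give it a separate geometric control. This approach has had little testing across brains, so overlay predicted and measured changes before generating your library.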